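When several components depend on one limited resource, adding one can make another look feeble.

In developing fly wings, an overexpressed, permanently active receptor can lower the very signal that it raises in cultured cells. It probably draws a shared partner away from the native receptor that normally generates that signal.

In cell-free translation, transfer RNAs compete to read each codon. Laboratory transcripts can be displaced from their assigned codons by natural transfer RNAs, whose chemical modifications probably give them an edge. In neither system does behaviour alone predict behaviour in company.

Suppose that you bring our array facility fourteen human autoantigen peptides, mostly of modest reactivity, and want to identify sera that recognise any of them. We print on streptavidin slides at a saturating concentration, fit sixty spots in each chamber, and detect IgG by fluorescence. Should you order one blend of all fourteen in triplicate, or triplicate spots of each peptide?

A spot has a set number of attachment sites, which correspond to the receptors' partner or the contested codon. A blend leaves each peptide a fourteenth of them, so a patient with one modest response could be scored negative. Extra partner can be expressed in a fly, but a saturated spot cannot hold extra peptide.

In ELISA wells, blends typically give less than the serum's best peptide alone, even with surplus antigen, probably because antibodies cannot bridge two identical copies. Strong peptides lose few positives, while moderate ones can lose many. Findings for small blends vary by lab, and we can only suspect the same of blended spots.

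Order individual spots, since all 42 fit and should escape the penalty. If you will eventually need a blend, print it in three spare positions, derive its own cutoff from negative sera, and count how many individually reactive sera it retains at matched specificity before relying on it.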